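Seeing few fat droplets in a larval fly gut a day after blocking the trafficking protein dynamin, you might conclude that fat was never retained. Yet droplets pile up within hours, then dwindle, possibly because uptake also fails.

Likewise, sooty mangabey blood cells can seem barely to make interferon when stimulated. Their burst is brief, and whatever escapes before secretion is blocked cannot be stained. In both cases, the evidence leaves before anyone collects it.

**Exercise.**

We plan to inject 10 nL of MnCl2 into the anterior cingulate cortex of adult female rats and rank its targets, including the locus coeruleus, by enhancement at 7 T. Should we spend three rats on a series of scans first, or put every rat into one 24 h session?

**Solution.** A single pulse would be judged long afterwards, and ongoing removal can erase an early response. Manganese corresponds to the droplets or interferon, so early targets could rank falsely low. We cannot trap it as we can interferon, so we must look sooner.

Choose the series. In mice, distance poorly predicts timing: the locus coeruleus enhances by 6 h and declines by 24 h, probably because the source empties, while the nearer globus pallidus and substantia nigra keep gaining, possibly through relays. In the larger rat brain, this is only a suspicion. Scan before injection and at 0.5, 2, 6, 12 and 24 h, then choose times for each target.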